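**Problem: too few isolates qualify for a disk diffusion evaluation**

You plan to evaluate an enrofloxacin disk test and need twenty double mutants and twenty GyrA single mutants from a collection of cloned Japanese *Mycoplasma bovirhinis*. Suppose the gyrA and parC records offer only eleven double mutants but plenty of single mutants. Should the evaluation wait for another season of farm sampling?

**Cause.** Records limited to gyrA and parC miss about half of the double mutants in Japanese isolates. Their Ser80 change lies only in parC′, a divergent homolog that most of these isolates carry. They are filed as single mutants even though their genotype goes with high enrofloxacin MICs. This shrinks one group and contaminates the other, so a good disk test would appear to separate them poorly.

**Remedy.**

1. Prepare DNA from log-phase cultures of the candidate clones, including all the supposed single mutants.
2. Amplify parC′ separately with specific primers, using HAZ2616 and water as controls.
3. Purify the products, sequence them with the same primers, and add Ser80 (*E. coli* numbering) to the existing records.
4. Assign isolates with a GyrA Ser83 change and a Ser80 change in either homolog to the double-mutant group. Keep as single mutants only those with the GyrA change alone.

**Decision.** Hold off on farm sampling and type the stored clones now. Expect the eleven to roughly double, and draw both groups from the corrected list.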